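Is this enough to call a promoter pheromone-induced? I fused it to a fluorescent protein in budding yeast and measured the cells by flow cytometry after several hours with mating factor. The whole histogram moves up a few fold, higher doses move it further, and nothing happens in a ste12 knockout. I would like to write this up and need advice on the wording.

Most people divide treated by untreated fluorescence and call the result induction, but pheromone also brightens cells carrying constitutive reporters. That general increase can reach three- to fourfold in sensitized strains. It shifts whole populations, follows dose and depends on Ste12, so none of your observations excludes it. Knocking out FAR1 will not remove it either.

Repeat the experiment alongside a reporter-free strain and strains expressing your fluorophore from the PGK1 and TDH3 promoters, matching locus, background, doses and times. Keep shmoos in the gate and subtract treatment-matched autofluorescence. Divide fluorescence by side scatter on a linear scale, then take the treated-to-untreated ratio. Trust that normalization only if the constitutive strains land near one.

As a cross-check, divide your raw fold change by theirs, propagating both errors. A corrected value near one means no detectable specific regulation, while a clear departure deserves mRNA confirmation. Publish both raw and corrected numbers.

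Until then, say that fluorescence per cell rose in a Ste12-dependent manner, and that the assay cannot separate promoter regulation from a general rise in reporter.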